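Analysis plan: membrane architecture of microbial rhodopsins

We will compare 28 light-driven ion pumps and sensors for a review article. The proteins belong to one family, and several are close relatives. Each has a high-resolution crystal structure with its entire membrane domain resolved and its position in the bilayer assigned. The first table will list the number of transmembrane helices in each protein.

Most people would simply count the crossings in each structure, and that is right here. Family-wide miscounts arise when a sequence-based predictor repeats one error across relatives, whatever its general benchmark score. That risk varies between reports and has to be checked on one's own sequences. All 28 of our proteins have fully resolved membrane domains, so no predictor contributes to their counts, and comparing predictors or building a consensus would add nothing. We will count the helices spanning the bilayer in one chain per protein and tabulate them with the structure identifiers.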